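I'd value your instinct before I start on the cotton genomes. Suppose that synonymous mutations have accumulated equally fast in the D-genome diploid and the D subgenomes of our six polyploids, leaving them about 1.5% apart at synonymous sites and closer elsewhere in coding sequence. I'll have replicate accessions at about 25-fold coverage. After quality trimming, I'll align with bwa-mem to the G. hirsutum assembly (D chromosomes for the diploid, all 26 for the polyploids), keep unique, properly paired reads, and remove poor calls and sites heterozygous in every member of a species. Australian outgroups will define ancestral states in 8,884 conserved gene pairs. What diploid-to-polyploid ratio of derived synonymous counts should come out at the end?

Derived counts are scored against the Australian outgroups, so the G. hirsutum assembly just supplies coordinates. It would only skew the comparison if one group's variants were harder to recover. The diploid is further from that reference, so could its reads be lost just where they carry mutations? At 1.5% synonymous divergence, and less at other coding sites, a 150-base exonic read has roughly one mismatch, perhaps a few if it runs into an intron. bwa-mem places such reads easily, and 25-fold coverage leaves ample depth for calling. You would need much greater divergence to lose an appreciable share in conserved genes. In the polyploids, offering all 26 chromosomes lets A reads find their own copies, and your heterozygosity filter removes the typical signature of those that stray.

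So I'd expect a ratio very close to 1 for each of the six polyploids, counting per genome over the same callable sites. Mutations from before the split are shared, and those since have accumulated at equal rates for equal times.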